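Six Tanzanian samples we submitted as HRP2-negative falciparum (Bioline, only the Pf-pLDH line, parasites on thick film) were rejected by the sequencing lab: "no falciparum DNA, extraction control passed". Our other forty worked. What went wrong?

Most likely those six are P. malariae or P. ovale, both of which can cross-react on this kit's Pf-pLDH line. That would explain the visible parasites, absent HRP2 and absent falciparum DNA, and thick films are unreliable for species.

The cross-reaction may not occur everywhere, so ask the lab to run pan-Plasmodium and species-specific 18S PCR on the remaining extracts, covering both ovale species, and have any thin films read. Also check that their falciparum screen doesn't target hrp2 itself.

Less likely is scanty or degraded falciparum DNA, since an extraction control can pass without parasite DNA. If the pan PCR is negative, re-extract, check the labels and have the films reread for artefacts.

Record Pf-pLDH alone as "malaria, species unresolved", and keep all six out of your falciparum and deletion counts unless falciparum is confirmed. Recall any ovale patients to be assessed for primaquine against relapse.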